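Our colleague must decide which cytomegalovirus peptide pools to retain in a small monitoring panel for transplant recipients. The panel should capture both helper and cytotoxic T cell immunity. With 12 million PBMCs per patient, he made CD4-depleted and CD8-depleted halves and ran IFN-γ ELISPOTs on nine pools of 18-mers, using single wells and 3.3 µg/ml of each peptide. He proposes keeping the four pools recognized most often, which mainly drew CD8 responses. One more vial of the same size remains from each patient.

Splitting a sample for two depletions and giving both the same dose is customary, but it throws away half the usable cells and can distort the ranking. The concentration that CD8 cells need for 18-mers may lower CD4 counts by about two thirds, so good helper pools could have been scored negative. Lowering it everywhere could make CD8 responses disappear instead.

He should retest before choosing. CD8 cells left on their selection beads need no added presenting cells and give roughly the counts of CD4-depleted PBMCs. One separation therefore provides 24 wells per subset, enough for duplicates and controls.

1. Count the recovered PBMCs (N) and bring them to 6 million/ml in PBS containing 2% serum.
2. Rock them for 20 minutes at 4°C with five to ten washed anti-CD8 Dynabeads per expected CD8 cell. Do not substitute anti-CD4 beads, since captured CD4 cells may give threefold fewer spots.
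3. Apply the magnet, transfer the free cells, clear them magnetically once more, and pellet them for CD4 testing.
4. Wash the captured CD8 cells twice, leaving the beads on.
5. Take up each fraction in N/(5 million) ml of culture medium and dispense 100 µl per well.
6. Give CD8 wells a final 3.3 µg/ml per peptide and CD4 wells 0.33 µg/ml.
7. Incubate for 24 hours and calculate spots per 500,000 starting PBMCs. Then rank the pools separately for each subset and choose a panel covering both.

The CD4 penalties rest on very little evidence, and the method comes from one laboratory. Before thawing the last vials, he should use known responders to titrate both fractions with matched DMSO and to compare bound CD8 cells with CD4-depleted PBMCs from equal inputs. He should verify CD8 depletion above 95% by flow cytometry if possible, and include common viral CD8 epitopes as a control, accepting that not everyone responds. Sensitivity to faint CD8 responses is uncertain, so these should not decide a pool's fate.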